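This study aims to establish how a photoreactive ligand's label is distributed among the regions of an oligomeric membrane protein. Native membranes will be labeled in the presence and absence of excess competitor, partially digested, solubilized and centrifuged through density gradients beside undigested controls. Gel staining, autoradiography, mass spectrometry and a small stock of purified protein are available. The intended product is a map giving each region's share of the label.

The analysis will cover the whole gradient even if digestion leaves the complex's position unchanged, because release of a large, heavily labeled fragment may shift the peak too little to notice. Such release rests on slender evidence and will be treated as a possibility to test.

Every fraction and the pellet will be examined on gels for protein and label. All competable bands will be identified by mass spectrometry. No upper band will be dismissed on position or accepted on competition alone, since target fragments can accompany unrelated ligand-binding proteins.

For each target fragment, signal with competitor will be subtracted from signal without it, divided by the proportion loaded and summed across fractions. Shares will be calculated from these sums, with precursors and products grouped on the map.

Two checks will precede any assignment. Summed label will be compared with that in undigested target. Purified target will also be labeled, digested and loaded without fractionation. Labeled bands found there but not in the peak will suggest shedding, with the caveat that purification can alter labeling and cleavage. If label outside the peak cannot be quantified, conclusions will be restricted to label recovered in the peak.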